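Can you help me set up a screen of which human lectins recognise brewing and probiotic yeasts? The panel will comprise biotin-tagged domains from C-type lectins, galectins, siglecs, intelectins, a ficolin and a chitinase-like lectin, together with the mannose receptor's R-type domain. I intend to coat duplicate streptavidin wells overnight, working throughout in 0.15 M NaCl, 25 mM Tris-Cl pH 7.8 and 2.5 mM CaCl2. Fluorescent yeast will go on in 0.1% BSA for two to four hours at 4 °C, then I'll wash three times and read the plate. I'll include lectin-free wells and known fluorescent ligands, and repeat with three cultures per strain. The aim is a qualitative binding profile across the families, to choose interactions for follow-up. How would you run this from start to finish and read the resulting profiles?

I'll check the rough quantities first. A 20 kDa domain at 10 µg/mL supplies 50 pmol in 100 µL, enough to saturate an ordinary streptavidin well. Yeast settle at around 1 µm per second, crossing 3 mm in an hour, so two to four hours is ample. About a million cells cover the floor, and their walls might bind a few nanomoles of calcium against 250 available.

Could that calcium flocculate the brewing strains? It could, but clumping should mainly alter signal size. To erase a qualitative profile, it would have to retain cells regardless of lectin, which my lectin-free wells would reveal. I also wonder about galectin-1 oxidising overnight without reductant, but its known ligand would expose that loss.

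So I'd run it as planned. I'd coat overnight at 4 °C, rinse, and add roughly 500,000 washed, well-dispersed fluorescent yeast in 100 µL of the BSA buffer. After three hours, I'd wash gently three times with calcium present, glance at the wells for clumps, and read. I'd subtract each strain's lectin-free background and scale to its strongest signal, since brightness differs between strains.

I'd call hits where all three cultures clearly exceed background, and accept negatives only where the known ligand bound. I expect mannan binders such as DC-SIGN, langerin, dectin-2 and mannose-binding lectin to lead, with dectin-1 reflecting exposed glucan. Siglecs, the R-type domain and most galectins should be weak, since Saccharomyces lacks their usual ligands. I'd take reproducible hits and strain differences forward to sugar competition and soluble-lectin staining.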